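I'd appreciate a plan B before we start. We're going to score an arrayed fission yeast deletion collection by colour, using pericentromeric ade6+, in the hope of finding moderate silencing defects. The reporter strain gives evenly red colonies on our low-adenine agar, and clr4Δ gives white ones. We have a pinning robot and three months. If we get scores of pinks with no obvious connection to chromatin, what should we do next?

Most people would first suspect the adenine concentration, but your red and white controls show that the medium is doing its job.

What those controls cover is the two extremes, and you intend to work in between. An assay can separate extremes beautifully while its middle fills with samples that have shifted a little for assorted unrelated reasons. Dividing that middle more finely needn't tell you which reason applies.

In your case the middle is pink, and its unwanted occupants are probably mutants with a pigmentation change and normal silencing. That explanation hasn't been tested, and some unfamiliar pinks could be real. Still, working through them could consume your three months, or suggest links to chromatin that don't exist.

Re-pin the whole collection, including the reds, and select on growth without adenine. You won't gain much among severe mutants. Among intermediate ones, expect known silencing genes to make up over a third of the growers, against about a tenth of the pinks. Those figures have a slender basis, so check them against the known genes in your collection.

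Put four replicates on adenine-free PMG with wild type, clr4Δ and sir2Δ, and give them about five days at 32°C, until sir2Δ stands out. Call each strain strong, intermediate, just above wild type, or wild type. Take all the strong and intermediate ones forward, keeping a red strain that grows well and saving no slots for pinks that don't.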